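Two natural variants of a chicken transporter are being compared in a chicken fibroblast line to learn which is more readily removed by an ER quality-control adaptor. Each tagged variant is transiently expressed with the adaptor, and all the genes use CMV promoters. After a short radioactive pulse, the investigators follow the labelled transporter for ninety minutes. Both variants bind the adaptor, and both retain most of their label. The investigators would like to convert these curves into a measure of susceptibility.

Consider what sets the slope. Let S be the total ER pool of transporter. With adaptor plentiful, model removal as VS/(K + S), where V is the capacity of the host's ubiquitination and extraction machinery and K is the load giving half that rate.

Labelled molecules compete with unlabelled ones. For a steady pool, ignoring other losses, the label surviving at time t is

F = exp[−Vt/(K + S)].

When S is very large, F approaches one for both variants, and supplying more adaptor does not raise V. When S is well below K, F becomes exp(−Vt/K), which reflects susceptibility independently of expression.

The comparison therefore needs a small S, which CMV may not provide. Express the variants from a weaker promoter. SFFV U3 is a candidate, though its strength needs checking in chicken cells. Holding total DNA constant, reduce transporter plasmid until the curves stop steepening. Fix that level before adjusting the adaptor, and include a known sensitive substrate.

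This model rests on limited, indirect evidence from human cells. If lowering expression leaves the curves unchanged and the sensitive substrate decays, keep the original design.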